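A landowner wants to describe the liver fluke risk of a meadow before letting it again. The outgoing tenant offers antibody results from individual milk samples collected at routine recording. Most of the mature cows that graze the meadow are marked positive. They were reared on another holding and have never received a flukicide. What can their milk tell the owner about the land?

Antibodies follow infection, wherever it began. Flukes present today equal earlier survivors plus recent arrivals. Untreated cattle lose most flukes within two years, but a few survivors can apparently keep many cows positive for years longer. Mostly positive results are therefore possible with zero recent arrivals.

Without arrivals, burdens dwindle, so plot numerical antibody levels against age and add faecal tests. Modest, declining levels with scarce eggs suggest persistence. Sustained high levels, strong coproantigen and several shedders suggest reinfection. These patterns are provisional, so check whether initially negative animals grazing only this meadow seroconvert by housing.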